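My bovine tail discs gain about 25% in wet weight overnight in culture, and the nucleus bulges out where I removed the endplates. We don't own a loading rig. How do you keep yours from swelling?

A static weight is the simplest fix, and it needs no rig. Your 25% gain is expected, because the nucleus draws in water once it loses the load and endplates that normally oppose it.

Sandwich each disc between two porous platens, such as sintered 316L stainless steel or glass frits, with a filter membrane against each cut face to contain the nucleus. Stand this on a mesh in a deep, vented pot so medium reaches both sides, and put an autoclaved stainless steel weight on top, with a loose guide tube to stop it tipping. Start at about 0.1 to 0.2 MPa. For a 20 mm disc that is roughly 3 to 6 kg, so it is easier to keep the weight outside the pot, on a piston through the lid. Load straight after dissection, since much of the swelling happens in the first few hours.

If you can change the preparation, keep the endplates on. They contain the nucleus and greatly reduce swelling, which makes this the better choice for cultures lasting weeks. Saw close to the disc, then either burr the bone down to the cartilage or jet-wash it thoroughly, because clotted marrow blocks nutrient supply.

If weights are impractical, you can oppose swelling osmotically by sealing the disc in dialysis tubing in medium containing 20 kDa PEG. Use tubing with a cutoff well below that size, and try 10 to 20% PEG. Raising the medium to about 400 mOsm with salt is closer to the disc's native osmolarity, but won't stop the bulging on its own.

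Whichever you choose, blot and weigh a few discs at dissection and at 24 and 48 hours, adjusting until they stay within about 5 to 10% of their starting weight. Check central cell viability at the end of the first run. During dissection, keep waiting discs in damp gauze, since soaking them in saline inflates your baseline weight.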